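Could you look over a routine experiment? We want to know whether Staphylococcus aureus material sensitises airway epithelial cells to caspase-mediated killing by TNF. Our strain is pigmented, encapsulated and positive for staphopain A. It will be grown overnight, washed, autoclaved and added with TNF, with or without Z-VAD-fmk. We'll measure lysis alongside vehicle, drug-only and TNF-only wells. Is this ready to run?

You're applying an inhibitor to material from two organisms, and wherever a related enzyme also shapes the outcome, its inhibition gets booked to the intended target. That is probably why aminooxyacetate, meant to stop bacterial sulfide production, can raise it instead: enzymes that consume sulfide share the target's cofactor. In live staphylococcal infections, the concern is that Z-VAD-fmk can inhibit staphopain A, which promotes epithelial death, so some apparent caspase dependence may be bacterial.

That requires active bacterial protease, however. Washing removes what was secreted, autoclaving denatures what remains, and dead bacteria make no more. Your wells will contain no working staphopain for the drug to inhibit. Run the experiment as written, and interpret protection as you would with any sterile stimulus.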